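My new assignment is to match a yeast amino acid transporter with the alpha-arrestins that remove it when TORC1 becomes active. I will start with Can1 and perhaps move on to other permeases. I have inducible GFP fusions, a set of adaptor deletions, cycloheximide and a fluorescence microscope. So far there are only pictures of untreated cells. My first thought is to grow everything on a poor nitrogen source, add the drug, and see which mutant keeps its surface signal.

The adaptor requirement seen in such images depends on the nitrogen source. In Σ1278b, cycloheximide-induced Can1 endocytosis needs Bul1/2 on ammonium, yet on proline it proceeds with both Bul proteins and Art1 gone. My tidy low-TORC1 starting point would thus hide the answer, and I do not need it, as the drug also boosts TORC1 in ammonium-grown cells.

So my only nitrogen source will be 10 mM ammonium sulfate. I will fix auxotrophies genetically, because supplying arginine, and possibly lysine or histidine, would draw Art1 in. An hour after stopping expression with 3% glucose, I will split each culture and expose half to 50 µg/mL cycloheximide for three hours. The informative mutant is the one whose membrane-to-interior intensity ratio fails to decline. Any proline-based assignment will need an ammonium stimulus and ypt6Δ to stop recycling.

The proline bypass rests on little data, and I should not assume that this recipe transfers. Ammonium itself removes Gap1, and S288C responds differently to ammonium. For each new permease or background, I will pilot the deletions on both media and report the requirements separately.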